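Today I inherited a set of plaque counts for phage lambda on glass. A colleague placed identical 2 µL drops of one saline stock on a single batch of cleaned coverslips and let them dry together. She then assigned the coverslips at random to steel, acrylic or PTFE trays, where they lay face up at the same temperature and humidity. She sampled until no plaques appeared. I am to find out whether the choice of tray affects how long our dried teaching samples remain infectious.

Counts like these come from a drop that wets a patch, dries there and leaves virus that gradually loses infectivity. The size of that patch matters, because more infectious units per wetted area means longer detectability. Seeing steel and PTFE in one comparison makes me think about spreading. Had she pipetted directly onto them, the drops would have covered different areas, and I would need matched densities to separate geometry from other material effects.

But every drop dried on the same kind of glass before any tray was assigned. The trays could not have changed the footprints, and chance variation among coverslips was randomized. These are equivalent inocula, so I can analyze the counts as they stand.

For each tray type, I will fit log titer against log time, leaving out time zero and letting the curve bend. I will read off where each fit meets the same detection limit, then compare those times with confidence intervals. If the differences are too uncertain to support a ranking, I will say so.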